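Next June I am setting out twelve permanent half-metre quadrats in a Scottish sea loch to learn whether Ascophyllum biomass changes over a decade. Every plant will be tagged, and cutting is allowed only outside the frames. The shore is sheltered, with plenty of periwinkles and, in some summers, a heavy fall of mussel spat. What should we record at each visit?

A tape around a seaweed canopy measures whatever lives inside it too. After a spatfall, maximum circumference includes mussels, and you cannot undo their threads without snapping tagged shoots. Although it is the best predictor for cleaned plants, it is a poor choice for your loch.

For each holdfast, record the longest shoot's length, L. If that exceeds 10 cm, also take the girth c of all shoots 2–3 cm above the holdfast, with uniform tension and the canopy undisturbed. Length suffices at 2–10 cm, and a count suffices below that.

Outside the frames, measure about 200 plants likewise before cutting, cleaning and weighing them. Regress ln(mass) on ln(L × c), using ln(L) separately for the small class. Back-transform with a bias correction and express the sum per square metre.

Individual predictions will be noisier, so base your conclusions on quadrat totals. The case against canopy girth rests on field experience alone, but you can gauge the inflation by taping fouled calibration plants before and after removing their mussels.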